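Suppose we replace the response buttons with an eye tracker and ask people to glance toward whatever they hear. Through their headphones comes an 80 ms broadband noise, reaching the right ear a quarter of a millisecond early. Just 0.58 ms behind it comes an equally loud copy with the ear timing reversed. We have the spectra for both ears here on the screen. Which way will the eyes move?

You might say left, since that ear is much stronger around 600 Hz. But plot left-minus-right level across the whole spectrum. It keeps changing sign, and when it does, you should bet on the lead. Expect rightward glances.

Even the overlapping portion pulls right, though its average phase takes neither side. Our plausible, unproven explanation is that hearing emphasizes moments when each band swells, and timing then favors the lead.

Now shorten the delay to match that quarter-millisecond ear difference. The level differences all agree, and you should expect glances toward the lag.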